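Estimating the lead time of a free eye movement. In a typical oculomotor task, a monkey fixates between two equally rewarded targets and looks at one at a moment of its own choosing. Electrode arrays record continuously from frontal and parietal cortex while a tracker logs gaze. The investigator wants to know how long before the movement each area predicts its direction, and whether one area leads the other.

Epochs aligned to the saccade omit every occasion on which the same activity led to nothing. Since neural states persist, differences present at the saccade also extend backward. Decoding may therefore rise over a long interval even when activity cannot forecast direction, with an onset that reflects the relaxation time. Cross-validation, causal filters and label permutation all miss this, because the chosen epochs truly differ.

The essential remedy is to sample without reference to the saccade. Retain the continuous record and place windows at regular intervals through every fixation, each containing only past data. Label each with the next direction. For each of several horizons, also label it left, right or nothing, according to what occurs within that span. Test at natural class frequencies, and never regroup windows by time remaining, which reinstates the bias.

On held-out blocks, estimate the information between signal S and outcome R, I = H(R) − H(R|S), where H is entropy. In practice, subtract the decoder's log loss from that of a model lacking neural input. Score direction and timing separately, and claim prediction only at horizons showing a reliable gain.

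Next, cluster each area's activity into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. Select history length by held-out likelihood, and confirm that τ holds steady across state counts.

Finally, simulate these dynamics, releasing saccades from direction-associated states through an independent random gate matched to the observed saccade rate. Apply the aligned decoder. If the simulation reproduces the real rise, its onset is no evidence of an early decision. Compare τ between areas before saying that either leads.

This procedure derives from simple models, needs abundant data and awaits validation on recordings. Real prediction remains possible, particularly when fixations last about as long as τ, and the forward test is how to find it.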